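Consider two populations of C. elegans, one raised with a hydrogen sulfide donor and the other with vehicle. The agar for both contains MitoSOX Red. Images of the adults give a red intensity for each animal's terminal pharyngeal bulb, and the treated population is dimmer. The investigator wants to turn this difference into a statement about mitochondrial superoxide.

As a rough model, write intensity as F = B + k × D × U × S. Here B is background, k is instrument sensitivity, D is working dye available, U is mitochondrial uptake, and S is superoxide. At fixed settings, the background-corrected ratio of treated (t) to vehicle (v) animals is:

R = (Dt/Dv) × (Ut/Uv) × (St/Sv).

Reading R as a superoxide ratio assumes that the first two factors equal one. However, 100 µM sodium GYY4137 can quench 10 µM MitoSOX on the plate, driving R toward zero whatever S does. Unstained and oxidant-only controls miss this because neither combines donor with dye. Support for the effect is limited and qualitative, and it does not extend to every donor, so examine each factor.

1. Isolate D by leaving out the worms. Compare the color and fluorescence of seeded plates with vehicle, donor, dye plus vehicle, and dye plus donor, mixed and incubated as in the experiment.
2. Supply superoxide to the same combinations in buffer using xanthine and xanthine oxidase, since unoxidized probe emits little. Compute Q = (dye plus donor − donor) / (dye plus vehicle − vehicle). If Q is below one beyond replicate scatter, shared plates are unreliable.
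3. Equalize D, which is the decisive step. For GYY4137 or any interfering donor, raise worms without dye, wash three times in M9, and stain both groups in darkness on identical donor-free plates with 10 µM MitoSOX. This design is unvalidated and needs a pilot.
4. Preserve the difference in S, which may fade after withdrawal, by staining only until controls clearly exceed autofluorescence.
5. Reduce B by clearing gut dye for an hour on reagent-free seeded plates, then quantify raw images.
6. Recheck D with controls given donor just before washing. They should stain normally, although internalized donor remains untested.
7. Assess U by measuring membrane potential.

Only then does R plausibly reflect S. Confirm any decrease with an independent redox readout, and suspect the probe whenever F approaches B.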